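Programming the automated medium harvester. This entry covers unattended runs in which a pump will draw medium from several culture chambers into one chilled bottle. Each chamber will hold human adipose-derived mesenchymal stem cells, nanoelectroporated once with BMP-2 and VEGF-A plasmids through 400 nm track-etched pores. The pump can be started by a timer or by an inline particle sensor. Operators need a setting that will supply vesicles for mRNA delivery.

The sensor's reading builds up from all the particles the cells release, loaded or otherwise. In these cultures, vesicle mRNA reaches its height at about 8 h and then declines sharply, while release is fastest at about 12 h. Continued accumulation therefore raises the reading as it lowers average loading.

1. Choose timer mode. Particles surge even after poration without plasmid, so a sensor threshold cannot indicate cargo.
2. Define time zero as each chamber's poration. Staggered chambers need separate timers to receive the same collection window.
3. Immediately fill with α-MEM plus 2% exosome-depleted FBS and hold at 37 °C. Send none of this medium to waste, because loaded vesicles emerge early.
4. Do not prolong a run on account of strong cellular expression. It lasts beyond a day, long after vesicle cargo has dropped.
5. Set each chamber to drain at 16 h. This spans both peaks and yields vesicles whose mRNA is translated in recipient cells.
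6. Spin the pooled harvest at 2000×g for 30 min to remove debris, then purify it by tangential flow filtration and size exclusion at 4 °C.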